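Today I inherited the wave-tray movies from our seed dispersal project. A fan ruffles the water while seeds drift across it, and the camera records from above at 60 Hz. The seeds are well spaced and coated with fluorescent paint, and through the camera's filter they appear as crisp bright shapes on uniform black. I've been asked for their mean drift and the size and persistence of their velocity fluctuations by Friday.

My first question is what the tracker will actually see. When the texture comes from ripples themselves, KLT can confuse one changing crest with the next. For that footage I would use a window around 129 pixels, drop to one pyramid level and tolerate 8 pixels of forward-backward error.

Here the filter leaves the water black. All the texture belongs to solid, widely separated seeds, so there are no crests to confuse. I'll keep the usual 31 × 31 window and three levels, with a 0.25-pixel threshold. A bigger window would cost time and might take in two seeds at once.

I'll pick minimum-eigenvalue features in the middle of many intervals, follow them 32 frames in both directions and watch an overlay. Differences between successive positions will give velocities. Their mean across all tracks is the drift, and I'll subtract that common value, because centering each track separately would create anticorrelation at long lags. I should also report track survival, since losses may make the fluctuations look smaller.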